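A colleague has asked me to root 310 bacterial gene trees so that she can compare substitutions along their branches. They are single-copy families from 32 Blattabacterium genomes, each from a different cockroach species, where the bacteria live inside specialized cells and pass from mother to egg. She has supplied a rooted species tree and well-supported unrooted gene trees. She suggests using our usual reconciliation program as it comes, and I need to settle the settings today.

These bacteria live inside host cells and are inherited through the egg, which leaves their lineages essentially no opportunity to trade genes. That decides the settings for me.

With free-living bacteria I would worry about horizontal transfer. I would raise its cost for rooting and move transfer-rich families to minimal ancestor deviation, because heavy exchange drags parsimony roots toward the tips. Here the genes should share their genomes' history, and the trees are well supported, so my colleague's suggestion is sound.

I'll run the program at its defaults, score every possible root against the species tree, and keep the cheapest. A single-copy tree that matches the species tree needs no duplications or transfers when rooted correctly, so raising the transfer price would gain me nothing.

If an odd family does show a conflict, I'll inspect its alignment, since these AT-rich sequences can produce reconstruction artifacts. I'll also note any tied roots. Then I can send her the rooted trees with their branch lengths intact, along with the program version and settings.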